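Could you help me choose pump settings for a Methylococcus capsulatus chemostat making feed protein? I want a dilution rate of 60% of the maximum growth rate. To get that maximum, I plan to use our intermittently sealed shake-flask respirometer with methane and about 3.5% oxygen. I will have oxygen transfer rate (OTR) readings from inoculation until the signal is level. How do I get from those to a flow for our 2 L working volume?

Your flow depends most on which readings you fit. On such oxygen-poor gas, this organism leaves exponential growth hours before OTR levels off. Fitting up to the plateau would underestimate the maximum and set your pump too slow.

Include several fills. Lower plateaus in fuller flasks, near their predicted oxygen ceilings and with methane capacity to spare, identify oxygen transfer limitation. Then graph ln(OTR) against hours and take μ from the first straight climb, omitting the rounded approach. Set the flow, in litres per hour, to 0.6 × μ × 2.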